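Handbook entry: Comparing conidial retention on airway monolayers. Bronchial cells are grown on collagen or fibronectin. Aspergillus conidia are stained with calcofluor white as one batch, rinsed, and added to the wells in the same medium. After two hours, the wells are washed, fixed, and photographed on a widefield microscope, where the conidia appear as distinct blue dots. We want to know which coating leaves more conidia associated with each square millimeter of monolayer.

These conidia received their dye before they met the cells. Calcofluor misleads when it is added after coculture and dimness is read as uptake, because external conidia can then stain much more weakly than cell-free controls. Here the dye simply marks particles, and a conidium counts equally whether it lies on a cell or inside one. Ordinary widefield counting answers the question.

1. Confirm that both coatings carry confluent monolayers, because conidia can also stick to exposed substrate.
2. Use fields from preset positions in identically washed wells, so that neither selection nor handling favors a coating.
3. Count the blue conidia with the same detection settings throughout. Check several fields by eye, because software can merge neighboring dots.
4. Divide each count by the imaged area and average within each well, since fields from one well are not independent.
5. Compare the coatings across independent experiments to allow for variation between days.
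6. Report cell-associated conidia per square millimeter, since the count includes everything that remained after washing.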